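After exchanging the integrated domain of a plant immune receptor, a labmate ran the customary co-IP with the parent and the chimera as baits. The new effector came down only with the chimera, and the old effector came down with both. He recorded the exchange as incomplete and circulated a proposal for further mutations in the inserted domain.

Calling the exchange incomplete could condemn a working receptor and send him mutating the wrong region. The old effector can associate with the retained portions of an NLR even when it neither binds the inserted domain nor triggers a response. He should repeat the co-IP with a domain-deleted receptor, which belonged in the original design, and check binding to the purified insert. A band that persists without the domain points elsewhere in the receptor. Success depends on activation: if only the new effector causes helper-dependent cell death with the chimera, specificity has switched.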